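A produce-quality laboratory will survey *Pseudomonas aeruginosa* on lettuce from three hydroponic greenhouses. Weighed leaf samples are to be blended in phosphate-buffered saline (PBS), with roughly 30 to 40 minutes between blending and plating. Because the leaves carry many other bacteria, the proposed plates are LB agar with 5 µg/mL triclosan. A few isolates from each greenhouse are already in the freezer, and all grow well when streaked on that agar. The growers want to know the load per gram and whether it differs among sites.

**Choice of medium.** Leaf homogenates will be plated on Vogel–Bonner minimal (VBM) agar without triclosan, which selects by metabolism and recovers cells well after PBS. The proposed combination could undercount, because about half an hour in PBS can stop much of a viable *P. aeruginosa* population from forming colonies on LB-triclosan agar. Healthy streaks do not exclude this, since those cells never sat in buffer. Some strains lose far more than others, so greenhouses with equal loads but different resident strains could appear to differ. The loss also appears to change with plating density, which rules out a standard multiplier.

**Validation.** The supporting evidence is from a single laboratory and does not cover lettuce. We will grow three independent cultures of each stored isolate, process them in PBS and in LB broth at the survey's timing and temperature, and plate on plain LB, VBM and LB-triclosan. An acceptable pairing will give a selective count divided by plain count near one. We will also plate homogenate from lettuce known to lack the species and confirm the identity of representative survey colonies, since other leaf bacteria may grow on minimal agar.

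**Fallback.** If VBM admits too much background, we will use triclosan plates with LB broth replacing PBS in all rinsing, blending and dilution. That route will first be checked for background and for recovery from spiked leaves. Samples will be kept cool and plated promptly.

**Counting.** We will record leaf mass and total homogenate volume, dilute 20 µL into 180 µL serially, and plate several dilutions. Counts should decline about tenfold per step, and any triclosan series that drops abruptly will be repeated on VBM. CFU/g equals colonies × dilution factor × homogenate mL ÷ (plated mL × leaf grams).

**Comparison.** We will report each site's proportion of positive plants and its detection limit, and compare log10 loads among positive plants with confidence intervals.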